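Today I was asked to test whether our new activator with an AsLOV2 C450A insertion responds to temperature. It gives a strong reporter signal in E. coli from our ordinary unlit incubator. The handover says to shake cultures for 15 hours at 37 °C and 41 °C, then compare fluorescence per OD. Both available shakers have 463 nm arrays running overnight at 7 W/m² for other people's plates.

I need to shield these tubes. C450A will cover a few minutes on my bench, but 7 W/m² × 54,000 s is nearly 380 kJ/m², enough blue light to switch such a hybrid off without the adduct. Left exposed, both sets could read low, and I would wrongly reject a working thermal switch.

I'll wrap both sets, verify the liquid temperatures, and divide fluorescence per OD at 37 °C by that at 41 °C. An extra unwrapped tube at 37 °C will show how strongly light affects this construct. I expect it to be dim.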